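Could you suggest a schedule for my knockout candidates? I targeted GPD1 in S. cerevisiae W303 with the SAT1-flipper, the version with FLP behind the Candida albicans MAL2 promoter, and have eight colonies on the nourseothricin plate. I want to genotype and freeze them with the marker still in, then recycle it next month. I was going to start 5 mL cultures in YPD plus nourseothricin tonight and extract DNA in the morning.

Replace those tubes with plates. With this cassette integrated, S. cerevisiae grows poorly in nourseothricin broth although it grows on selective agar, so you could discard correct knockouts as failures. The likely, though untested, reason is that leaky MAL2 expression keeps excising the marker. Leaving out the drug would let marker-free cells build up.

1. Today, streak the candidates and parent on YPD agar with 10 or 75 µg/mL nourseothricin. Use a dose that stops the parent while the candidates grow well.
2. After two or three days at 30 °C, spread one colony of each over a 2 × 2 cm patch on fresh selective agar.
3. A day or two later, scrape cells into 15% glycerol for −80 °C storage and into water for DNA extraction.
4. Amplify both junctions. Also use flanking primers to look for the shorter excision product, because mixed populations pass junction tests.
5. Next month, revive the stocks on selective agar before inducing excision in drug-free YP-maltose.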